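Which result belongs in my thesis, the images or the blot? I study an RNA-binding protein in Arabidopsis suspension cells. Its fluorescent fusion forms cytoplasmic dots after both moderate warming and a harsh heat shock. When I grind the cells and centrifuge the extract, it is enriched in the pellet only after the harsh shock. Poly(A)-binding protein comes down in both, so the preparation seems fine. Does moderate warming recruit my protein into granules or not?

A pellet band arises when a protein joins something large in the cell and then stays attached through grinding, dilution and spinning. Your missing band could reflect a failure at either stage. Associations made during moderate warming can be fragile, and poly(A)-binding protein coming down shows only that its own interactions lasted.

Before choosing, stabilize the contacts inside intact cells. At the end of each treatment, including an unheated one, process half the suspension as usual. Incubate the remainder with 1% formaldehyde on ice for 1 hour, stop the reaction with 0.1 M glycine, wash and fractionate identically. Give the fractions 20 minutes at 95°C in loading buffer to undo the crosslinks.

Calculate enrichment as the heated pellet-to-supernatant ratio divided by the unheated ratio, always comparing fixed with fixed and native with native. Dots plus enrichment that appears only with formaldehyde point to recruitment that your original extraction erased.

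This recipe has only narrow support, from yeast, so expect to tune it. Probe a soluble cytosolic enzyme as well. If that sediments, fix less and look for unbroken cells.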